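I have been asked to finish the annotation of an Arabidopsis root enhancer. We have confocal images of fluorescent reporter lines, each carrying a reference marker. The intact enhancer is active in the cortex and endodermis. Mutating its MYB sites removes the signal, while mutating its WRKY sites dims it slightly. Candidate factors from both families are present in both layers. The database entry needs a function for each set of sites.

Ordinarily I would enter "activating" wherever mutation lowers the signal, but sites that hold off a repressor give that result too. The WRKY sites could be strongly repressive and never show it while the MYB sites are intact.

So both fields stay empty until I have a reporter with both sets mutated, even though the MYB mutant is already dark. After checking the edits for overlapping sites, I will image all four constructs together, divide by the reference and score each layer separately.

I need two differences: WRKY mutant minus intact, and double minus MYB mutant. The first looks slightly negative. If the second is clearly positive, the enhancer works without its MYB sites, and they serve to block repression through the WRKY sites, perhaps activating as well. If the double stays dark, activation remains plausible, though an untested repressor could be involved.

Given rescue, I would overexpress the WRKY candidate with all four reporters, expecting repression only where MYB sites are missing and WRKY sites remain. My entry will describe sequences, since I have not identified the proteins.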